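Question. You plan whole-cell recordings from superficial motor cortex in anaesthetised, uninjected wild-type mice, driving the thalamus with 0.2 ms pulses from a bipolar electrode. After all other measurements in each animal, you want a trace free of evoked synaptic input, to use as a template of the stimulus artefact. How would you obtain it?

Model answer. Poor washout of a blocker is no concern, because this is the last measurement.

The natural choice is tetrodotoxin (TTX), which stops release indirectly by stopping spikes. Any upstream block can leak if the stimulus has another route to the output. When opsin-expressing axons are lit at about 20 mW in vivo, direct responses do persist in 1 mM TTX, without the 4-aminopyridine needed in slices. Presumably the opsin depolarises the terminals itself, and a template taken that way would contain real input.

These mice have no opsin, and the electrode is millimetres from the terminals. Its pulses can trigger cortical release only through propagating spikes, so blocking those removes direct and indirect input alike. Apply 1 mM TTX to the surface, wait until current injection evokes no spikes, and average responses to the same pulses to make the template.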